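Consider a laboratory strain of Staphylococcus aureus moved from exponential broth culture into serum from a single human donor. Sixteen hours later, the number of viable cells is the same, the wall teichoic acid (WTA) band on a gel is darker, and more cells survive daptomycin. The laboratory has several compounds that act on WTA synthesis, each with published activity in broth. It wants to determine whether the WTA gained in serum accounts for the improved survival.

Let B be the WTA per cell in broth. Because cell number stays constant in serum, new material adds to the existing wall, giving S = B + A, where A is the amount gained. S is typically about twice B for polymer and three times B for its D-alanine.

An inhibitor allows some fraction f of that gain, so treated cells contain I = B + fA. Substituting A = S − B gives:

f = (I − B)/(S − B)

Unchanged survival argues against a role for A only when f is near zero. Broth potency appears nowhere in this expression, and growth cannot supply f because even untreated cells do not divide. Nor does a drug's position in the pathway fix it. The export inhibitor targocil can leave f above zero at 128 µg/ml, whereas inhibitors of the first enzyme, TarO, can bring it to about zero. That difference is unexplained and rests on one strain background, so f must be measured.

The procedure follows from these terms.

1. To obtain B and S, prepare broth-grown and serum-only controls, using one serum batch throughout.
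2. To obtain I, incubate separate serum cultures with tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml for the full period. Require agreement, since tunicamycin can also inhibit peptidoglycan synthesis. Any targocil culture needs its own f.
3. To keep the terms comparable, confirm sublethal dosing by viable counts and extract equal cell numbers.
4. Measure polymer on alcian blue-stained native polyacrylamide gels and D-alanine enzymatically in the same extracts. Calculate f for each, changing dose or inhibitor until both approach zero.
5. To equalise protein binding, challenge all groups with daptomycin in serum.
6. To exclude a second changing variable, measure peptidoglycan by dry weight or fluorescent D-amino acid incorporation.

At f = 0, the cells still contain B. The experiment therefore tests the gain alone, and it need not agree with a gene deletion that also alters the starting wall.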